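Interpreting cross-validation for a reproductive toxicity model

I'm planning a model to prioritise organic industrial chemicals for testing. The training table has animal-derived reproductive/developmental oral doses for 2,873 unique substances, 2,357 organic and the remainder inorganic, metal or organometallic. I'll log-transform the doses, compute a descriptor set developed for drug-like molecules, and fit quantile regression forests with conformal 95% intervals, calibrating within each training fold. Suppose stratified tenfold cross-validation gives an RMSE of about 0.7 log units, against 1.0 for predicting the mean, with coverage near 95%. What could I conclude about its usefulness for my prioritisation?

The detail that stands out is that 516 substances, about 18% of the table, are inorganic or contain metals, and descriptors built for drug-like molecules represent these poorly. Could they be spoiling predictions for your organics?

To do much harm, they would have to share leaves with ordinary organics and distort those predictions. Most have very different descriptor values, so a forest will tend to split them off early. Any harm that remains is already included in your cross-validated error, which also sets a useful bound. Even if all 516 were predicted perfectly, the RMSE for the organics could be no worse than about 0.7 divided by the square root of 0.82, or 0.77 log units. Likewise, even if all 516 fell inside their intervals, organic coverage would still be about 94%. Their presence is therefore not hiding large errors for the chemicals you care about, and I would keep them in.

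Reducing RMSE from 1.0 to 0.7 means that the model explains about half the variance in log dose across the table, with a typical error of roughly fivefold. That is respectable for animal-derived doses, which themselves vary considerably between studies. Because calibration takes place within the training folds, coverage near 95% is a fair estimate of average performance on held-out substances.

The intervals will be wide, roughly 1.4 log units either way if errors are approximately normal, or about 25-fold above and below the prediction. You can expect to separate likely potent chemicals from likely weak ones, but not to order those whose predictions differ only two- or threefold.

You could conclude that the model is useful for coarse prioritisation of organic chemicals resembling those in the training table. Sort candidates into tiers by predicted dose, and use the lower interval bound to move up those for which high potency remains plausible.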